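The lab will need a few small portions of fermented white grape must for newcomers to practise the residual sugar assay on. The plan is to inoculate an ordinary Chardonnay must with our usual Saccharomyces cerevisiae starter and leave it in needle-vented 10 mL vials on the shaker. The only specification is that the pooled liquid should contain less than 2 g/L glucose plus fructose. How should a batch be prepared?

Use the shaker as usual. Agitation needs thought when these vials are used to compare strains. It can widen replicate scatter and shift aroma esters, and together with a 3 mL fill it takes acetic acid and acetaldehyde far beyond wine levels. Experience differs between labs, so such comparisons should begin with a side-by-side check of static and shaken 5 mL vials. This batch only has to be dry, and shaking is fine for that.

1. Thaw the must completely and mix it. Sugar separates unevenly during freezing, and an overly concentrated portion may be slow to finish.

2. Rehydrate and add the starter according to the supplier's instructions. A healthy inoculum helps the fermentation run to completion.

3. Dispense 5 mL per vial, and prepare a few spares. This leaves room for foam and allows for liquid lost with the sediment.

4. Cap each vial and insert a 26G needle, keeping its tip above the liquid. The CO2 needs a clear way out.

5. Incubate at 24 °C and 175 rpm. Shaken vials ferment faster, so leaving them still would only delay the batch.

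6. Weigh the vials daily until their mass is nearly constant. Mass loss tracks CO2 release and shows when a sugar test is worthwhile.

7. Assay glucose plus fructose, and give more time to any vial at or above 2 g/L. A flat weight curve alone cannot distinguish a finished fermentation from a stalled one.

8. Pool the dry vials, centrifuge the liquid and keep the supernatant. Pooling gives everyone the same material, and removing the yeast prevents cloudiness from disturbing absorbance readings.

9. Measure the sugar in the pool and write the value on the label, so that trainees have a figure to compare with. Freeze the liquid in portions and issue it for practice.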